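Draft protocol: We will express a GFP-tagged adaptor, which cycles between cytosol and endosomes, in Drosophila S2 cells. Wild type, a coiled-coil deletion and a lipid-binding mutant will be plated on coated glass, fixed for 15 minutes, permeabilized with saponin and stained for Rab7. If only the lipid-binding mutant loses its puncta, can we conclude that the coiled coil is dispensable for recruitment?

Comments: The draft infers a native distribution from a single chemical preparation. Such treatments can move or remove material unevenly, giving undue prominence to whatever stays. Even the survivor is hard to guess: in resin-embedded muscle, delicate filaments keep their X-ray peaks while sturdy collagen can lose its own, by an unknown route.

Here saponin may release free adaptor, exposing faint puncta that pass for normal recruitment. A Golgi protein can lose most of its targeting and still look normal, probably in this way, while similarly impaired mutants look dispersed. Your lipid-binding mutant therefore validates nothing, and processing could even have erased its puncta. Results vary across laboratories, and in fly cells this is only a suspicion. Leave both domains unassigned until you have done the following.

1. Express the constructs at comparable, near-endogenous levels with a red endosome marker.
2. Image live, recording dim cytosol without saturating puncta.
3. Mask endosomes using the marker alone, subtract background, and divide masked GFP by whole-cell GFP.
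4. Compare 20–30 cells per construct with wild type and free GFP.
5. Repeat after processing, and use the live values wherever the two disagree.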